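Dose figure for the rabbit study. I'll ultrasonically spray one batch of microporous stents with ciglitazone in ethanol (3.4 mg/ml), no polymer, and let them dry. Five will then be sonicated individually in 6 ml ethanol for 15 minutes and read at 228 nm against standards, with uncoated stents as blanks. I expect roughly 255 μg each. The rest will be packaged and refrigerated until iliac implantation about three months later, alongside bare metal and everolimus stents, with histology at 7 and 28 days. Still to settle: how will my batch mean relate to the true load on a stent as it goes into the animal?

The assay needs to recover the drug, and the stored stents need to keep it. Recovery should be close to complete. Dissolving 255 μg in 6 ml gives about 43 μg/ml, some 80 times more dilute than the spray solution in the same solvent. There is no polymer to trap the drug, and 15 minutes of sonication should readily clear the surface pores. Uncoated blanks account for background at 228 nm, and extracts can be diluted into the standard range if needed.

The three months between assay and implantation would matter if the drug evaporated, degraded or migrated off the stent. Ciglitazone is a nonvolatile small molecule, and here it will be dry, packaged and cold, with no liquid to leach it and no polymer to react with. Appreciable loss over that period is unlikely.

The five assayed stents come from the same batch as the implants, so the main uncertainty is ordinary variation in spraying. Their standard deviation estimates how much individual stents differ, and the 95% confidence interval for the batch mean will be about 1.2 standard deviations on either side.

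The batch mean should therefore be a good estimate of the load going into the animal, with individual stents scattered around it. I'll report the measured mean ± SD (n = 5), expected to be roughly 255 μg per stent, with no correction for storage.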